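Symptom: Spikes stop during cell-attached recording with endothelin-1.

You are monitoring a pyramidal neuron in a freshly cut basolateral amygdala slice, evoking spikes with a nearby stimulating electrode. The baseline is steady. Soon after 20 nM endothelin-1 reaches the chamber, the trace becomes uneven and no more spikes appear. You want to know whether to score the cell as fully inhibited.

Likely cause: Blood vessels surviving in the slice contract when endothelin-1 reaches nanomolar levels. This disrupts recording, probably by dragging tissue past the pipette, so a spikeless trace cannot be credited to the neuron's own receptors.

Remedy: Leave this cell unscored. Take a new slice and apply 200 pM, made with 100 µL of 100 nM peptide per 50 mL of bath. Watch a neighboring large vessel, since this ceiling is only approximate, and go lower if anything narrows or moves. A usable dose allows half an hour of steady recording, with spiking reduced at most partially.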